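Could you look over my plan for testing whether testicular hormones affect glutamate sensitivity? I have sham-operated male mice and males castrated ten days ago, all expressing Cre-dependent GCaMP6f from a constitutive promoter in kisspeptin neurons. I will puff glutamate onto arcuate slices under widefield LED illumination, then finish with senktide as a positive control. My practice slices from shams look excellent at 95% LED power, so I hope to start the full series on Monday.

Before Monday, take a castrated male's slice through the whole protocol alongside a sham slice, starting with much less light. Castration can raise resting fluorescence in these neurons severalfold and also strengthens the senktide response, so 95% power may saturate your camera. Your promoter offers no protection, because brightness depends on calcium between events as well as on the amount of indicator.

Look for a power that preserves the largest peaks without losing sham responses in noise. If none exists, leave gain and exposure alone and use the LED to equalize baseline histograms. As a starting point, nine tenths of pixels should lie below roughly 30% of full scale. Write down the measured power for each slice, and verify that peaks remain unclipped and both groups bleach similarly.

Report responses as (F − F0)/F0, with F0 the resting signal, and set detection thresholds from each cell's noise. An elevated F0 reduces this ratio, which could masquerade as reduced glutamate sensitivity. The size of the brightening is poorly established, so let your pilot determine the settings.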